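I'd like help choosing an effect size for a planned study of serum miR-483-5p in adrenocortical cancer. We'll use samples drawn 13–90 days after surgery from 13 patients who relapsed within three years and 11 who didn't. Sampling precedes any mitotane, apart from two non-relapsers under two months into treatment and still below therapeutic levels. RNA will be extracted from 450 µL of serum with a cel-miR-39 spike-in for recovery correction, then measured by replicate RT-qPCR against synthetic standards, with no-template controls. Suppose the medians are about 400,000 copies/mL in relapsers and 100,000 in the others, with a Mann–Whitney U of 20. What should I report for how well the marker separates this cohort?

Separation concerns how often a relapser has a higher value than a non-relapser, which follows directly from U. There are 13 × 11 = 143 pairs, and a U of 20 means that 123 are ordered in the expected direction, counting ties as halves. The question is whether anything besides relapse status could have produced that ordering.

Mitotane is one asymmetry, since only non-relapsers received it before sampling. If it lowered the marker, it would flatter the separation. However, exposure was brief and subtherapeutic, and its influence can be bounded. Removing both patients leaves 117 pairs, of which at most 20 are misordered, so the proportion correctly ordered remains at least 0.83.

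Sampling time could also matter if relapsers were sampled earlier and still carried microRNA from the resected tumour. Circulating microRNA generally clears over hours to a few days, so little should remain by day 13, and nothing indicates that timing differs between the groups. Signal from residual disease is part of what the marker is meant to detect.

Finally, the spike-in and synthetic standards may not behave exactly like endogenous microRNA packaged in proteins or vesicles. A shared calibration error changes the absolute copy numbers but cancels from both the ranks and the ratio of medians. Creating this separation would require a severalfold recovery bias that tracks outcome, which is unlikely with identical processing.

The effect size to report is an area under the ROC curve of 0.86 (123/143), equivalent to a rank-biserial correlation of 0.72. A rough 95% interval is 0.65–0.96, to be recalculated from the individual values. The medians of 400,000 and 100,000 copies/mL, a fourfold difference, should accompany it. This represents good but incomplete separation in this cohort, and any cutoff chosen here would need independent validation.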